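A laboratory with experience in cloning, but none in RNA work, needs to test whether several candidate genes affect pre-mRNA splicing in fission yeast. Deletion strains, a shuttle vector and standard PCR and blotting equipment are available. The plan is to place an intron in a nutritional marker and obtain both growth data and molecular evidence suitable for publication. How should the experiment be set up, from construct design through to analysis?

Insert a short, well-characterized S. pombe intron early in ura4 and measure both growth and spliced RNA. Build several intron strengths, because trace splicing can support growth, so the best plate reporter may give no visible spliced band.

- Make a native intron version, two or three weakened versions, an intronless control and an unspliceable control. Weaken the splice sites or branchpoint, or lengthen the branchpoint to 3′ splice site distance (try 16, 21 and 30 nucleotides, avoiding new AGs). Add an N-terminal tag for blotting, ensure that retention introduces a stop codon, and sequence everything.
- Use a ura4-D18 background and a separate vector marker. Integrate at leu1 if possible, since plasmid copy number varies.
- Spot fivefold dilutions on EMM with and without uracil, and on 1 g/L 5-FOA with uracil. Score after three to five days at 30 °C, including wild type and a known splicing mutant.
- Harvest three independent mid-log cultures grown with uracil. Use an RNA kit with bead beating, treat with DNase, and check for two sharp rRNA bands.
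- Reverse transcribe 1 µg with random primers and amplify across the intron for 25 to 30 cycles, including no-RT controls. Sequence both products.

For plates, choose a weak reporter on which wild type grows and the known mutant fails. For RT-PCR and blots, choose one roughly half spliced in wild type, even if both strains grow. Quantify the spliced fraction and compare strains by ANOVA with Dunnett's test. Borrow a qPCR machine for junction-specific assays if bands are faint. Finally, confirm hits by complementation and on several endogenous introns, since altered RNA decay can mimic retention.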